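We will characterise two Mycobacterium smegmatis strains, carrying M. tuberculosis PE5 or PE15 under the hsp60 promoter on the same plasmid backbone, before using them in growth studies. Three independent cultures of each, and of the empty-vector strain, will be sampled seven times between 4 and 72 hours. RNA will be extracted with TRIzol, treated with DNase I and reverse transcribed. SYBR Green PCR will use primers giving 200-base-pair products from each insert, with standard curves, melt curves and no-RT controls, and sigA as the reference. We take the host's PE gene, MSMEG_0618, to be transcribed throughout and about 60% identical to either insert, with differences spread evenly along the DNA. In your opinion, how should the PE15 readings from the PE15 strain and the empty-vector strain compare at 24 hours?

Let's picture a cell at 24 hours. Depending on the inoculum, it is growing or beginning to slow, and the hsp60 promoter is active either way. A cell carrying PE15 is making that message, while an empty-vector cell has no copy to transcribe. Waiting in a pellet could shift transcript levels within minutes, so we harvest promptly, but that would hardly erase a strong signal and cannot create the missing gene.

Both cells also make MSMEG_0618 RNA, so could our primers mistake it for PE15? At 60% identity, evenly spread, a 20-base primer meets roughly eight mismatches. Both primers would have to bind and extend despite that, which is very unlikely at normal annealing temperatures. Melt curves and the empty-vector strain would expose any stray product.

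Leftover plasmid DNA could inflate the PE15 strain's reading, but we have DNase and no-RT controls. If those come up five or more cycles later, DNA contributes roughly 3% or less.

We should therefore see a strong PE15 signal with a single melt peak in the PE15 strain, and no specific signal, or only very late background, in the empty-vector strain, with sigA readily detected in both. We report detected versus undetected, since a fold change over background means little.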